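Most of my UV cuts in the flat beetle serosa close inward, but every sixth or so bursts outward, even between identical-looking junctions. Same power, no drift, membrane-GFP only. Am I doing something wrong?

Possibly, but it's probably a small adjustment. I suspect the bursts are shots that damage more than the junction. Serosa is so thin that slight focus differences matter, even at constant power.

- You may be puncturing the yolk surface underneath, so it retracts or spills and carries the serosa outward. Look for yolk moving into a widening hole, and aim slightly more apically with less energy.
- You may be hitting a nucleus lying beneath the junction, which membrane-GFP won't show. This is associated with outward movement in fly amnioserosa, though it may not apply to serosa. Add a red histone marker, take z-stacks before and after, and compare cuts over and away from nuclei.
- A cavitation bubble would give a radial jump within one frame, often with some rebound. Reduce the energy to just above the cutting threshold, or use several weaker pulses.
- Some junctions may really be tense, even if they look identical. These should separate smoothly along their own axis. Compare stage and position, including whether they overlie yolk or embryo.

The quickest test is to record brightfield alongside GFP at five or more frames per second, then deliberately cut a few microns too deep in spare eggs. Try higher power separately. If neither reproduces the bursts and gentle cuts that spare nuclei still open, treat them as probably real and add a myosin reporter.

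Check the timing of your inward cuts too. Immediate movement fits compression, whereas a delay of tens of seconds suggests wound contraction, and a bleached junction that refills was never cut. Exclude shots for visible damage rather than direction, and report how many went each way.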